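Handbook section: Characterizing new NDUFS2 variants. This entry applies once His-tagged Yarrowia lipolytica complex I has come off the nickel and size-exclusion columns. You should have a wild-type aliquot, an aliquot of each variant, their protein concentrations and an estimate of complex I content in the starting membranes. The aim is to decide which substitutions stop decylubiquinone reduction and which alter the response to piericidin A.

1. Start reactions with 200 µM deamino-NADH, even for purified enzyme. The alternative dehydrogenase NDH2 co-purifies variably and, with NADH, makes inactive variants appear active and resistant. It barely oxidizes deamino-NADH.
2. Assay everything with and without 1 µM piericidin A, because inhibited wild type defines your background.
3. Run parallel NADH wells, since insensitive activity found only there indicates NDH2.
4. Score deamino-NADH rates that stay at background as undetectable, and list content separately. Normalizing a membrane rate for 25% content would quadruple its background and suggest activity.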